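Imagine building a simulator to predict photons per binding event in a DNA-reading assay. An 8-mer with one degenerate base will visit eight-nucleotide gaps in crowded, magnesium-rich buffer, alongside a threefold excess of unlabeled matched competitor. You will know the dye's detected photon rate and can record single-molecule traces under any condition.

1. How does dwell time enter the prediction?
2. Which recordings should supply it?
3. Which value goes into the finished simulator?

1. The usual approach multiplies photon rate by competitor-free dwell, which can overpredict photons. Here, matched competitor can markedly shorten measured dwells without a designed toehold.

2. Record dwells and total binding with no competitor, then with matched and single-mismatch competitors separately, including the threefold excess. This check matters because evidence is limited and labs get differing results.

3. Keep the competitor-free value if dwells stay level while binding falls. If they shorten, multiply the photon rate by the mean dwell measured at your working excess.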